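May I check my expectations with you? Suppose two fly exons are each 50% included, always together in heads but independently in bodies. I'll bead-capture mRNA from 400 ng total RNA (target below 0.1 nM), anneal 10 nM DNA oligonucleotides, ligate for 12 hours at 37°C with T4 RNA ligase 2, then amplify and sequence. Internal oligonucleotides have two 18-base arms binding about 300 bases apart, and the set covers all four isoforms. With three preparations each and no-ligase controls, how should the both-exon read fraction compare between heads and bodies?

Perfect coupling in heads gives half both-exon and half neither-exon transcripts. Independence in bodies gives four isoforms at 25% each.

One concern is that an oligonucleotide could bridge two RNA molecules, scrambling linkage and pulling heads toward 25%. No-ligase controls would miss this. However, once one arm binds, its partner site 300 bases away has an effective concentration of roughly a micromolar, against less than 0.1 nM for other targets. Beads concentrate the RNA, but targets remain sparsely scattered among unrelated mRNAs. Bridging would have to rival binding within one transcript to erase the contrast, which is very unlikely here.

A second concern is that both-exon products may need more ligations and amplify less efficiently. This bias does not cancel exactly, because only bodies contain single-exon isoforms. If each included exon multiplies recovery by p, the both-exon fraction becomes p²/(1 + p²) in heads and p²/(1 + p)² in bodies. An illustrative p of 0.8 gives 39% and 20%, while a severe 0.5 gives 20% and 11%. The absolute fractions shift, but the ratio only falls to 1.8.

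The both-exon read fraction should therefore be about twice as high in heads as in bodies, nominally 50% versus 25%, with both somewhat lower if longer products are recovered less well. Single-exon reads should be nearly absent in heads and together make up about half the reads in bodies.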